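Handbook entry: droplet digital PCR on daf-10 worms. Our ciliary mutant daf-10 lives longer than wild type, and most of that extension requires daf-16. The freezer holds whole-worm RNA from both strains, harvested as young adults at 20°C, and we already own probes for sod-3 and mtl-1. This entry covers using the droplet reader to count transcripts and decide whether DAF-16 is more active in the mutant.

1. Order probes for genes that DAF-16 represses, such as dod-24, dod-17, C32H11.4 and ZK6.11. Their decline makes up most of the DAF-16-like signature in daf-10 young adults. Expect sod-3 and mtl-1 to stay flat, however precisely you count them.

2. Run those two anyway, with a daf-2 control, to show that the assay detects induction.

3. Use at least three biological replicates on identical bacteria, because many repressed targets also respond to microbes.

4. Normalize copy numbers to several reference genes and calculate log2(mutant/wild type). Average the induced and repressed classes separately, since pooling blurs the signal. A shared two- to fivefold drop in repressed targets is consistent with activation.

5. Compare daf-16; daf-10 with the daf-16 null, and do likewise for daf-12, which also regulates several of these genes. Credit DAF-16 only if the drop shrinks without it, with a significant interaction in a two-way ANOVA on log2 normalized counts.

6. Profile genome-wide if nothing moves, because the evidence for these markers comes mainly from one allele at one age.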